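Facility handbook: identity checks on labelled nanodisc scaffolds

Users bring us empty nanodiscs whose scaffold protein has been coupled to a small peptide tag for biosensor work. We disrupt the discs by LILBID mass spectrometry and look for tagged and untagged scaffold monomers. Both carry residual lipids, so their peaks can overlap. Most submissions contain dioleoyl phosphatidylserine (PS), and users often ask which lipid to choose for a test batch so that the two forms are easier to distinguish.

The customary fix is to replace PS with phosphatidylcholine (PC) to weaken gas-phase bonding, but anionic and hydrogen-bonding headgroups add no scaffold retention. Dioleoyl PS, PC and phosphatidylglycerol (PG) behave alike.

1. Try dimyristoyl PG, because it roughly halves retention, whereas saturated PC stays high. Smaller discs help further.
2. Verify homogeneity by size exclusion and watch for scaffold trimers or tetramers, because poor assembly can mimic weak binding.
3. Use negative ions and 50 mM ammonium acetate near pH 7. Increase laser energy until monomer adducts resolve, then fix it so that samples are comparable.
4. Score untagged controls, avoiding overlap, as (monomer width − bare scaffold width) / lipid mass. Use full widths at half maximum on a mass scale. This captures spread rather than the mean.
5. Check resolved adducts, and disregard unreplicated differences of one or two lipids, which may be noise.
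6. Confirm narrowing and sensor function with tagged discs, since the evidence is limited and a tag could bind lipids itself.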